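How much does one satisfied requirement prove? A little soap-like additive can stop light scattering from rising in a thawed protein solution, although nearly all the protein is already insoluble. Halting the growth of clumps is much easier than preventing them.

In nerve terminals, a fluorescence signal shows two fusion proteins associating. It persists when a third is cut and transmitter release stops, probably because the two still pair. Both readings certify less than the full outcome demands.

Consider a worked case.

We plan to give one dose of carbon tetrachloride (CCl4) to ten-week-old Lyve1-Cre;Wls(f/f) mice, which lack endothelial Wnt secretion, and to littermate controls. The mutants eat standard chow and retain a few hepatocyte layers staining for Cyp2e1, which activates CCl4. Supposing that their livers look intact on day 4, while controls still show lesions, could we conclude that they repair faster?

That conclusion takes an enzyme's presence as proof of cell death, and evidence of an early step overstates an outcome that requires more. Like the flat trace or the paired proteins, the stain can be there without the result. These mutants can in fact show no detectable injury, possibly because the remaining cells activate too little CCl4. We would credit rapid healing to a liver with nothing to heal.

The evidence is thin, and other mutants with altered liver zonation show reduced or unchanged injury, so measure initial damage in each genotype. To study repair, use inducible Cdh5-CreERT2, giving CCl4 on day 0 and three daily tamoxifen doses afterwards. Treat Cre-only controls identically, and include both genotypes without CCl4. Compare recovery only after confirming similar day 2 rises in the serum injury markers ALT and AST, supported by histology.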